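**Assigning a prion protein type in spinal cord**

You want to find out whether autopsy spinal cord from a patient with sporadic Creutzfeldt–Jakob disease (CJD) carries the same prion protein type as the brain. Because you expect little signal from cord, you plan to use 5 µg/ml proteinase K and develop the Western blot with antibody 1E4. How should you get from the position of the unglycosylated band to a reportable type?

**Problem with this plan.** In autopsy brain digested at 5–10 µg/ml, 1E4 shows type 1 protein with a band around 19 kDa, which mimics type 2. Abnormal protein that is mainly protease-sensitive can do likewise. This is established for brain in type 1 sporadic CJD and a protease-sensitive inherited CJD. Cord may or may not behave identically, so do not infer a difference between tissues from a mild digest.

**Procedure**

1. Mark any type obtained with 1E4 at 25 µg/ml or less as undetermined.
2. Digest fresh aliquots of cord and brain above 25 µg/ml. A suitable condition is 50 µg/ml for one hour at 37 °C. This is the change that matters most.
3. Process known type 1, known type 2 and non-CJD brain alongside them. Add non-CJD cord if you have it.
4. Prepare two blots, one for 1E4 and one for 3F4, keeping load and exposure equal across lanes.
5. Inspect the controls. Type 1 must run at 21 kDa, type 2 must run at 19 kDa, and non-CJD lanes must be empty. In practice, even non-CJD brain leaves a faint band on overexposed film after mild digestion. If any control fails, correct the run before typing.
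6. Read the strongest unglycosylated band in each specimen. Report predominantly type 1 if 21 kDa prevails, and type 2 if 19 kDa still prevails.

**If the cord lane is empty.** Stronger digestion eliminates protease-sensitive signal, so you cannot declare the tissue free of abnormal protein. Do not lower the dose to recover a band for typing. The follow-up used for brain is a histoblot of frozen sections treated with 150 µg/ml thermolysin for one hour at 70 °C and probed with 3F4, which detects abnormal protein without typing it. Try it on the cord beside non-CJD cord, and enter the cord as untyped.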